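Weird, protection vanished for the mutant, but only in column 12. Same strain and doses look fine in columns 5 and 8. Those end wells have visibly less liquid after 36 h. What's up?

That's almost certainly evaporation. Edge wells dry fastest, and as the volume drops, the drug and salts become more concentrated. Losing a quarter of the liquid raises concentrations by a third, which can be enough to overwhelm protection near the MIC. With the same strain and doses behaving in columns 5 and 8, there's no reason to suspect the mutant.

The other possibility is that column 12 started short or got the wrong mix, for example from a reservoir running low on the last dispense. To tell them apart, look at column 1 and rows A and H, and measure a few remaining volumes with a pipette. Low wells around the perimeter, especially the corners, mean evaporation. If only column 12 is low, it could be pipetting or a lid lifted on that side. If you have kinetic reads, an odd OD from the very first read points to dispensing.

For the next run, use only the inner 60 wells and fill the outer ring with 200 µl of sterile water or medium. Use 150 to 200 µl cultures, and keep the lidded plate in a loosely closed box with damp towels, away from the incubator fan. If it has to sit in a reader, tape the lid edges or use a clear, gas-permeable seal. Treat every plate the same way, since sealing changes aeration. Scatter parent and mutant across columns so that strain and position aren't confounded, and read at 18 to 24 h if protection is already clear by then.

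Weighing the plate before and after gives you an easy check on overall loss, as 1 mg is about 1 µl. If the edges still dry, add water to the spaces between wells or use a plate with a moat.

For this run, exclude all visibly shrunken wells, whatever their result, and note why. Columns 5 and 8 are usable provided their controls were also in unaffected wells.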